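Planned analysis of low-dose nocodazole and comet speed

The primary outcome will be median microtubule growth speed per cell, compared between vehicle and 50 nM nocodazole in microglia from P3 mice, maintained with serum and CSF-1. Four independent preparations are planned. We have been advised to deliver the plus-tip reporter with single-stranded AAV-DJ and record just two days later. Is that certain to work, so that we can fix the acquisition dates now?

It is not certain, because results differ between laboratories, but it is well enough supported to be our default. In this type of culture, single-stranded AAV-DJ supplies sufficient reporter for microtubule tracking at two days. Assuming that only mRNA or a specialized capsid with a 5-7 day delay could work would discard a quick, readily available option.

Cells will receive the CBh-driven plus-tip eGFP vector at an MOI of 5 × 10^4. Movies will comprise 300 spinning-disk frames at one per second, and treatments will be compared within each preparation.

The first preparation will also contain untreated, virus-only and LPS (5 µg/mL) wells, scored at 48 hours for fluorescent fraction, comet trackability, survival, and Nos2, Ptgs2 and Il1b expression. We expect virus-only cells to show trackable comets while matching untreated cells in survival and markers. A failure will prompt a trial of another dose or lot, with mRNA or a specialized capsid reserved for persistent problems.

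We will book acquisition for two days after each infection, and confirm the last three dates when the first preparation meets these criteria.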